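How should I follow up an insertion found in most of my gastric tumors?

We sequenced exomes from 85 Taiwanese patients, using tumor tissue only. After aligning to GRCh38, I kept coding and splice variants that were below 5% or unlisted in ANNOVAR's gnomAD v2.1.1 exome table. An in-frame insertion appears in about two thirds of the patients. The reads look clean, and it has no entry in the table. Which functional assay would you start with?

Before any assay, look it up in current gnomAD. Your filter treats unlisted as rare, yet an allele carried by most of a population can be missing from that older table. Liftover losses and differences in indel calling are plausible reasons. An inherited insertion would also give clean reads.

Then redo the whole list:

1. Normalize the variants and add current East Asian frequencies, keeping blanks distinct from zeros. This matters most. Plan for tens of percent more removals, although the size is not well established across pipelines. Filtering the same calls with each release will show yours.
2. Exclude variants exceeding 5% in any of gnomAD exomes, gnomAD genomes, ExAC, 1000 Genomes or Taiwan Biobank. A national panel alone is insufficient.
3. Inspect quality flags and allele numbers for exclusions common only in gnomAD exomes, since these may be artifacts. Review removals for lost mutations too.
4. Flag survivors as possibly germline when more than half their carriers show 40–60% variant reads.

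If the insertion survives, check another local panel and test matched normal tissue before calling it somatic.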